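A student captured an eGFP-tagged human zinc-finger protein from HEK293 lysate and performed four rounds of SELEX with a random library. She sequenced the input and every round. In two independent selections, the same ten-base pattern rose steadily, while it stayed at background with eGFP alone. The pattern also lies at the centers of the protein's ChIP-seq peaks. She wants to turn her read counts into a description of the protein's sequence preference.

Begin with what a round does. If sequence s has frequency f(s) and is retained with probability r(s), its next frequency is f(s) × r(s) / R, where R is the average retention across the pool. Assuming similar amplification and constant retention, after n rounds its ratio to a reference sequence has been multiplied by [r(s)/r(ref)]^n.

If a preparation has no specific binding activity, retention is nearly uniform and no motif emerges. This often happens with zinc-finger arrays from human lysate, however good their expression, which is why new selections are best started with wheat germ protein.

Here, however, a pattern rose reproducibly and is supported by ChIP-seq. This preparation works. Source mainly affects whether a motif appears, and sequence preferences generally agree between sources that work, so she has no reason to remake the protein.

She can count ten-base words and rearrange the relation above:

Relative retention ≈ [(count of s / count of ref in round n) / (the same ratio in the input)]^(1/n).

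She should use early rounds to limit saturation, align the enriched words and build her weight matrix as usual.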